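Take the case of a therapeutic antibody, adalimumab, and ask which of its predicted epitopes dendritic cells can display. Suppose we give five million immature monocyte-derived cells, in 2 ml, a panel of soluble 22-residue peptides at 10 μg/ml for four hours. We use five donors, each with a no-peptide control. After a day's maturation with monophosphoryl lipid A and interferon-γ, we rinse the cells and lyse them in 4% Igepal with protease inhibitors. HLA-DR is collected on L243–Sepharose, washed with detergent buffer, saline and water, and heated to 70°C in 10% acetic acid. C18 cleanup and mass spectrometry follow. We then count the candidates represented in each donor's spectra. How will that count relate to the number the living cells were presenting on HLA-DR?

Let's follow the peptide from the dish to the spectrum, and see where we could gain or lose a candidate. At 10 μg/ml in 2 ml, we add roughly eight nanomoles, while the instrument can detect femtomoles. Could peptide that never bound HLA-DR simply come along for the ride?

We need something like a millionfold to ten-millionfold clearance. But we discard the medium, rinse the cells, capture HLA-DR and wash the beads in three different solutions. If each exchange leaves roughly a few percent behind, five exchanges get us there, even before a day's exposure to proteases. A sticky or aggregated peptide could escape that arithmetic, but ours are soluble and meet plenty of detergent. Carryover is therefore unlikely to drive the count. Our no-peptide controls cannot test it, though nested fragments around a binding core, varying with donor HLA-DR type, would support real loading.

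Could we instead be counting complexes that never reached the surface? Lysis does collect internal HLA-DR, but a day of maturation moves most loaded molecules to the plasma membrane. To add a false candidate, a peptide would have to be detectable inside while essentially absent outside, which should be unusual.

Now let's look at losses. Weakly bound peptides can dissociate during capture and washing, some are lost on C18, and others ionise or fragment poorly. A hundred copies per cell across five million cells is less than a femtomole before any losses. We can therefore easily miss a peptide displayed at a level that a T cell could recognise.

So we should expect the count to be a reasonable lower bound on the number each donor's cells were presenting on HLA-DR at harvest. We count trimmed variants once per parent candidate and require absence from that donor's control. Those detected were very probably presented, while those undetected may still have been.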